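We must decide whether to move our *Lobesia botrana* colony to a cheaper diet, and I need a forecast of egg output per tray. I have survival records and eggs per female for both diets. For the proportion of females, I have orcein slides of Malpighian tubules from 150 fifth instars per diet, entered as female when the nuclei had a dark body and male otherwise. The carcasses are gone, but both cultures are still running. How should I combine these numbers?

Re-establish the proportion of females first, because your forecast scales directly with it. In this species, the dark W body is clear in third instars but can be tiny or absent in the large nuclei of fifth instars. Some of your recorded males may be females, even on flawless slides, and you cannot assume equal error on both diets.

1. **Relabel the records.** Keep animals with a consistent body, even a small one, as female. Change every negative to undetermined. Searching smaller nuclei may recover some females, but this is untested and the remaining negatives stay unresolved.

2. **Calculate the bounds.** For F females and U undetermined among N larvae, the sample's female fraction lies between F/N and (F+U)/N. With no confirmed males, your upper bound is 1. Do not drop the undetermined animals, since they include all the males.

3. **Sample both cultures again.** This matters most. Sex late larvae by their testes or ovaries, or rear them and sex the pupae or adults. Adults suit your forecast best because they are the ones that survive to breed.

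4. **Use third instars for any further staining.** Fix tubules briefly in Carnoy, stain with 1.5% lactic acetic orcein and read many nuclei. Accept negatives as male only if independently sexed females of that stage are reliably positive.

5. **Calibrate the old slides if you need them.** For each diet, blindly score fifth instars sexed by their gonads. The fraction of females scoring positive is s. If no males score positive, estimate the female fraction as F/(N × s). There is no standard s, a low value makes the estimate unstable, and it cannot sex individual negatives.

6. **Make the forecast.** Multiply starting larvae per tray by survival to adulthood, the adult female fraction and eggs per female. Substituting a larval fraction assumes that both sexes survive equally afterward. Compare the diets on cost per egg, carrying through the uncertainty in each term.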